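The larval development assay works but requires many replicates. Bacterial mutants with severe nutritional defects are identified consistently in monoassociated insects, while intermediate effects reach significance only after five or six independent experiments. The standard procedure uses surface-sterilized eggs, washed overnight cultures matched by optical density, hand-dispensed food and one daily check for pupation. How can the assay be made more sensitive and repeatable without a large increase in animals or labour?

Your best gains are probably from reducing variation in food and larval age, and checking the bacterial dose. Hand-dispensed food varies in amount, and extra nutrients can mask a partial defect. Prepare one batch for the whole series and dispense it from a continuously stirred suspension with a repeating pipette. Use larvae hatched within a two to four hour window, at a fixed density.

In mosquito larvae, an inoculum around 10^8 CFU/mL can also hide defects, probably because the added cells are food. If your strains multiply in the rearing medium, pilot about 10^3 CFU/mL beside your usual dose, and use the lowest at which the parent reliably supports development. Plate medium and washed larvae to rule out poor colonization.

Next, score two or three times daily, just during the pupation peak, because a daily check blurs delays of half a day. Time-lapse photography can do this for you if pupae are visible.

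Include the parent in every plate or rack, randomize positions, and analyse time to pupation with experiment and vessel as random effects, recording deaths separately. Try this on existing data first. Large vessel effects favour more vessels with fewer larvae, whereas shifts between runs point to eggs, diet or temperature.

If particular mutants remain erratic, standardize culture age and plate the inoculum and a mid-assay sample, since equal OD doesn't guarantee equal live numbers.

Finally, pilot full, half and quarter strength diet with the parent, one intermediate mutant and one severe mutant. Choose the diet that separates them best while the parent still develops reliably. If separation stays poor, measure larval length from photographs at a fixed age.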